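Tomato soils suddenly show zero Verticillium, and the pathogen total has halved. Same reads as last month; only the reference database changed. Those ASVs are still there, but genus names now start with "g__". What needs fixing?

The "g__" prefix is almost certainly breaking your pathogen lookup, because "g__Verticillium" no longer matches "Verticillium". Strip the prefixes from every rank before joining to the trait table. In R, with a character matrix of taxonomy, use tax[] <- sub("^[a-z]__", "", tax), then turn empty strings into NA. Rerun the guild assignment and totals. The reads need no reprocessing.

Since the total halved rather than vanished, check how the surviving pathogens were matched. They may have come through another rank or a partial text match. If you match on species, also check the format, as databases variously give the epithet alone or the full name with an underscore.

To confirm the fix, join last month's and this month's assignments by ASV sequence and list those whose guild changed, sorted by read count. Verticillium should return, with the total close to its old value. Any remaining gap probably reflects renamed genera or ASVs now resolved only to family. Add synonyms for the former and BLAST the abundant ones among the latter. If you need results before that is settled, use last month's database for all samples.

Record the database release, and have the script report the percentage of reads matched to the trait table, so the next format change shows up immediately.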